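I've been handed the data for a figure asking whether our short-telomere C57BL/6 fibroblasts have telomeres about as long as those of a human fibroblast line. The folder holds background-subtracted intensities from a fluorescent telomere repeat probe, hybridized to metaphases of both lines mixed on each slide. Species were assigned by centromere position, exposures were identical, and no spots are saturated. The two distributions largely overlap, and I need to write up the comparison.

An apparent match between mouse and human would need correcting if it came from HinfI fragment sizes, since those include roughly 10 kb of subtelomeric DNA in mice. These measurements are probe intensities on chromosomes. The signal follows repeat content, and neighboring nontelomeric DNA adds nothing to it, so I have no offset to subtract. I'll go ahead with the ordinary analysis, averaging intensities per metaphase and calculating the mouse-to-human ratio within each slide. If the ratio is near one with a narrow confidence interval, I'll report similar telomere lengths.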